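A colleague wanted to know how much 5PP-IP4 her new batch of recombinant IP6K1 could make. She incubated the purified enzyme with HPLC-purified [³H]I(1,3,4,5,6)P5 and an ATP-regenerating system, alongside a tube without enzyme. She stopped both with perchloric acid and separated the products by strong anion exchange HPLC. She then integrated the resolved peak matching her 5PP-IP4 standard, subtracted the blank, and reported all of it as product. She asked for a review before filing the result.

Her calculation is appropriate. Assigning this whole peak to 5PP-IP4 causes trouble in extracts of cells labeled with [³H]inositol, where metabolism spreads tritium across many compounds. There the peak can be largely IP6K-dependent, yet an unidentified species appears to co-elute and persists when every IP6K is removed. Such samples need a complete knockout for comparison, with the earlier minor IP5 peak integrated separately because it can rise as 5PP-IP4 falls.

Her tube, however, contained one purified labeled substrate and one purified inositol phosphate kinase. There was no cellular metabolism to supply the unidentified species, and the blank accounts for anything carried in with the substrate. She needs neither knockout cells nor a correction for a cellular remnant.

She should proceed as usual. Dividing the blank-corrected product counts by the total recovered counts gives the fraction converted, and multiplying by the starting amount of substrate gives the amount of 5PP-IP4. If she also wants a specific activity, she should use a time point in the linear range and divide by incubation time and enzyme mass.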